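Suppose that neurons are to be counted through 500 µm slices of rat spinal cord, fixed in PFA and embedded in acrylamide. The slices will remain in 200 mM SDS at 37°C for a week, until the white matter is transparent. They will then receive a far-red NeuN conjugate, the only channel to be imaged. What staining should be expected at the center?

Autofluorescence is the usual worry in fixed tissue, but it is generally weak in the far red. More significant is an extraction continued to its visible limit, with no milder comparison. Such steps can pass a peak, after which side effects outweigh further gains. Bacteria given excessive ultrasound, for instance, yield an extract that makes less protein, possibly because interfering debris is released.

The week of SDS could be such an excess. The center might stain faintly despite its clarity, and neurons there would go uncounted.

The grounds for suspicion come from 500 µm brain sections, where this treatment can give its best labeling at one to two days and shallower labeling by three, probably by damaging epitopes. Findings differ among laboratories, and myelin-rich cord may have another optimum. Therefore clear matched slices from three rats for one, two, three and seven days, and stain for 18–24 hours. Image at fixed settings, plot corrected gray-matter signal against depth, and use the duration that keeps it bright farthest in.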